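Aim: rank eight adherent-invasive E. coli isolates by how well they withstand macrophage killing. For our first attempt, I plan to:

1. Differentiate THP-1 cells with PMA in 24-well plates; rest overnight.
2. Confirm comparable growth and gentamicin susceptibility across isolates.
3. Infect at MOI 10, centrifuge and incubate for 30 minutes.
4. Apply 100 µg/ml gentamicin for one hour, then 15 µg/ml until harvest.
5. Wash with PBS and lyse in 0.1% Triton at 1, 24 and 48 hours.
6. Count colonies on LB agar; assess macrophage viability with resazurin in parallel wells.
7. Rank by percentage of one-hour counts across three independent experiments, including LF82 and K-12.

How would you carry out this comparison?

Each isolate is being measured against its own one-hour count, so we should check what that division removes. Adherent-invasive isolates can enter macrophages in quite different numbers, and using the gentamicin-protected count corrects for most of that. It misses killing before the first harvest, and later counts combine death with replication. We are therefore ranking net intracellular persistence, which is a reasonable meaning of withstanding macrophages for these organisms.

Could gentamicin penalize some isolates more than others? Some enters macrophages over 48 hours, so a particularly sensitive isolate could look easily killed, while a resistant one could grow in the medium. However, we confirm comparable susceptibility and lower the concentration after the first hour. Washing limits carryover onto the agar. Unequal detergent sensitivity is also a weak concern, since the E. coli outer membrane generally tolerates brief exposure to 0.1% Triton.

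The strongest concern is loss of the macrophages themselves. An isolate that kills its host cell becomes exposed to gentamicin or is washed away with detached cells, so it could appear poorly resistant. Would resazurin tell us that this was happening? It averages metabolism over the whole well, whereas bacteria are usually spread unevenly among macrophages. A few heavily loaded cells could release a sizeable share of the population while the signal stays normal. Those bacteria have withstood the macrophage, yet gentamicin kills them and we score them as cleared. If our isolates leave at different rates, the losses accumulate over 48 hours and could change their order. Neither the one-hour baseline nor LF82 and K-12 would expose this.

We need to count bacteria that come out alive, which means removing gentamicin for long enough to collect them but too briefly for extracellular growth to dominate. Two hours before each later harvest, we should wash twice, plate the last wash to check for carryover, and add antibiotic-free medium. At harvest we plate the entire supernatant, then the lysate of the same well. As a precaution, we follow colony counts in macrophage-free supernatant for each isolate and shorten the window if they rise.

I would go ahead with that addition, ranking by the percentage retained and showing release beside it. Low retention with low release is consistent with clearance, while low retention with high release does not establish poor survival.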